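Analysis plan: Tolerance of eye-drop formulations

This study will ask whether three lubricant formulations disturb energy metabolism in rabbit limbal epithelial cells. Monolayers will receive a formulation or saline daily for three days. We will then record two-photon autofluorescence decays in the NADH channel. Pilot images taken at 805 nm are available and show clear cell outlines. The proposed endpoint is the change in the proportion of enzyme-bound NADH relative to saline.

Acquisition will move to 720–750 nm, with detection at 450–470 nm, and the pilot images will not support metabolic conclusions. Limbal cells contain abundant keratin, which shares NADH's emission band and overlaps mitochondria. Its lifetime of approximately 1.5 ns can inflate the bound fraction while leaving residuals flat, particularly from 780 nm onward.

Evidence for this comes largely from solutions and keratinocyte monolayers, so we will verify it locally. NADH, keratin, a mixture, limbal cells and keratin-free fibroblasts will be measured across 725–810 nm. Lengthening toward 1.5 ns in limbal cells but not fibroblasts will suggest interference, and the study wavelength will be fixed below its onset.

Decays will be modeled as two exponentials convolved with the instrument response. The primary endpoint will become the distribution of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Amplitude ratios will be secondary and designated apparent.

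Every arm will be immunoblotted for keratin, with keratin 5 knockdown and a non-targeting control added where practical. Lifetime shifts accompanied by altered keratin will not be attributed to metabolism alone.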